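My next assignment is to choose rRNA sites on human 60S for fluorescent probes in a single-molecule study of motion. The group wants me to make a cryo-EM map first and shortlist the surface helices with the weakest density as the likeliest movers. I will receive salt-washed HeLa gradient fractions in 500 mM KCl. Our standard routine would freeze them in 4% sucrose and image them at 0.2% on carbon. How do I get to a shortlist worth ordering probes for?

I should make this map from subunits kept in about 12% sucrose as a stock and 1.2% on the grid. At our standard levels, frozen 60S can aggregate and lose peripheral rRNA order, even on carbon and with a core near 2 Å. Ranking helices by faintness could then send us after disorder that we introduced ourselves.

The support for this is limited, and months of probe work depend on it, so I'll reserve half the pool for our standard routine. I'll handle the other half as follows.

1. I'll dilute it sixfold into 20 mM HEPES pH 7.5, 10 mM KCl, 2 mM MgCl₂, 2 mM DTT and 8.56% sucrose, which lands near 12%.
2. I'll concentrate it on a 10 kDa centrifugal filter and snap-freeze it as it is. It isn't settled whether the sugar matters here or on the grid, so it stays for both.
3. I'll take the thawed material to 200 nM and 1.2% sucrose using 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT.
4. I'll leave 4 µL on a glow-discharged holey grid with 2 nm continuous carbon for 40 seconds, at 4 °C and 85% humidity, before a 2-second blot and the plunge.

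Next I'll compare aggregation on duplicate grids from each half, and compare maps built from the same number of particles and filtered to about 6 Å. Wherever sucrose restores a helix, its earlier weakness points to preparation and is no reason to buy a probe.

Helices that stay faint aren't automatically movers, either. I expect the expansion segments and L1 stalk to remain weaker than the core, and faintness cannot separate motion from damage. I'll therefore classify around each candidate in the higher-sucrose data, and shortlist those that appear intact in distinct functional positions.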